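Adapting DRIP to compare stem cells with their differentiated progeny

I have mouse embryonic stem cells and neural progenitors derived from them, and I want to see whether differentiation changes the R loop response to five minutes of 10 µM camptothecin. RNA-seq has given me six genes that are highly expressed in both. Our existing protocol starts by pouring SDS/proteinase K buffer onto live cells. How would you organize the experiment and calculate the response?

The most important addition is a drug-free pause before that first step. While camptothecin is present, topoisomerase I (Top1) is caught with a DNA strand open. Lysing then leaves a permanent nick, and induced hybrids nearby seem to come apart during purification. Solvent controls suffer little of this, so induction is underestimated. If your cell types trap different amounts of Top1, unequal losses could even resemble a developmental effect.

Stagger the dishes so that each gets identical timing. When treatment ends, draw off the drug, rinse with prewarmed PBS, and return the cells to 37°C in fresh medium for 15 minutes so Top1 can rejoin the strands. Only then remove the medium and scrape into your lysis buffer at room temperature.

Mix in a hybrid-containing spike-in ahead of immunoprecipitation, and calculate the following for each gene and cell type:

Normalized signal = gene percent input / spike-in percent input

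Response = treated normalized signal / vehicle normalized signal

Good spike-in recovery and clean RNase H controls do not rule out hybrid loss during purification.

The evidence comes from selected sites in human cancer lines, and the mechanism is unproven, so validate the pause in both cell types:

- Harvest with and without it. Your six genes should generally show larger responses with it.
- Follow resealing in sister dishes. Use 1% SDS without proteinase K, sonicate, add 0.1 volume of 2.5 M KCl, and precipitate on ice. Quantify your genes in the washed, deproteinized pellet. If this protein-linked DNA remains elevated, test further intervals and use the earliest that approaches baseline, as waiting may also cost hybrids.
- Establish that the gain precedes washout by crosslinking at five minutes and performing ChIP of catalytically inactive RNase H1. Use this readout whenever exact timing matters.

Omit the pause for those fixed dishes and for measuring peak Top1 trapping. Give both exposure and recovery times in your methods.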